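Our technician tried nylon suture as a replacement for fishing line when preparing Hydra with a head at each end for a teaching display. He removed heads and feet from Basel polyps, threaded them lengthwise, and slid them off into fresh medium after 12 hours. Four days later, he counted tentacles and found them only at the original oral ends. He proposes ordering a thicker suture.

A regenerating oral end suppresses aboral head formation, so these counts cannot show that the suture failed. That end probably recovers its inhibitory activity first. He should repeat the 12-hour threading, then cut off the oral half and score the aboral piece four days after injury, with fishing line tested alongside. Transversely impaled Basel lacking head and foot provide a positive control. He should also keep Basel or use 105, since AEP can switch on Wnt genes without producing ectopic heads.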